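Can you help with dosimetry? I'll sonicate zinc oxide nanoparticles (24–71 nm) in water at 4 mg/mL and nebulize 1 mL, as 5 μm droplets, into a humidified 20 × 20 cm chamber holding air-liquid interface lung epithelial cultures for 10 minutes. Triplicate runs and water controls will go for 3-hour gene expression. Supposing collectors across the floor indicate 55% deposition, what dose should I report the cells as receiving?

Droplets of 5 μm settle as a cloud over the chamber floor, carrying their particles with them, so the dose is the deposited mass divided by the floor area. You nebulize 4 mg, of which 55%, or 2.2 mg, lands on 400 cm².

Since each droplet delivers its own packet of particles, could some cells be heavily dosed while others are missed? That would require few droplets per cell. Each holds about 65 femtolitres, so the deposited 0.55 mL represents roughly eight billion droplets, or 20 million per cm². A cell covering roughly 100–200 μm² receives about 20–40, giving random variation of only around 15–20%. Together they amount to a liquid layer about 14 μm deep, so they overlap and merge on the wet surface. The average therefore describes the cells' exposure well.

Report a deposited dose of **5.5 μg of zinc oxide per cm²**, with the standard deviation from your three runs. For the amount per insert, multiply by its growth area.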